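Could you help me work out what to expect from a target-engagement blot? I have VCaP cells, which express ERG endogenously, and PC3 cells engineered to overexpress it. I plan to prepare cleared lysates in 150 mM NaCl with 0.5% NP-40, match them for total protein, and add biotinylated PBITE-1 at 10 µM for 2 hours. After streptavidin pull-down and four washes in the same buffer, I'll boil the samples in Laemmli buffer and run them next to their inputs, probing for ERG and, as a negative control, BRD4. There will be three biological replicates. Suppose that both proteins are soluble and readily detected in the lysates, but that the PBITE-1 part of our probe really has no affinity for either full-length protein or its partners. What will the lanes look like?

Let's follow an ERG molecule through the tube. It starts out soluble in 150 mM salt and detergent, perhaps still holding some partners. For two hours it collides with the probe, but we have stipulated that the PBITE-1 part holds neither ERG nor those partners. When the beads arrive, streptavidin captures the biotin, and ERG stays in solution. BRD4 has the same experience.

Could ERG cling to the biotin, linker or support instead? It isn't a biotin-binding protein, and captured biotin is largely buried in streptavidin. Its DNA-binding surface could make weak electrostatic contacts, but the salt and 0.5% NP-40 discourage casual sticking, and each wash gives it another chance to leave. If we load, say, 5% input, about 1% of the ERG would have to survive all four washes to give a band a fifth as strong. Trace retention is possible, especially with overexpression, but we have no particular reason to expect that much. A biotin-only bead lane would show this background.

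Could ERG instead ride along in trapped liquid, or aggregate while it waits? If each wash leaves roughly 5% of the liquid behind, four washes reduce carryover more than a hundred-thousandfold. Aggregates could pellet with the beads, but a protein that is soluble in cleared lysate will usually stay so for a few hours in the same buffer, kept cold. By the time we boil the beads, our ERG molecule has almost certainly left with the supernatant.

So we expect the input lanes from both lines to show ERG at roughly 50 to 55 kDa and BRD4, whose long form runs near 200 kDa. The ERG intensities may differ between lines despite matched total protein. The pull-down lanes should be blank for both proteins in VCaP and PC3 across all three replicates, with at most faint background on a long exposure.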